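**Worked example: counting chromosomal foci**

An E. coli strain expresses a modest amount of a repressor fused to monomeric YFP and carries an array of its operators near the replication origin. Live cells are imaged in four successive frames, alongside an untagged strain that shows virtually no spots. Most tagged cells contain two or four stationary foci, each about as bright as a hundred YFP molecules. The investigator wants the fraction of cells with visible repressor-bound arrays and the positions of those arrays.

Counts of this kind can mislead when the spots are barely above noise and contain only a few fluorophores. Free fluorescent protein can then pass a persistence test in something like 30% of cells, and binding must be judged against the fluorophore expressed alone, with non-replicating cells and stoichiometric standards for any claim about forks. How large that background is varies between laboratories, so anyone working near the detection limit should measure it.

Here, each focus carries the light of about a hundred molecules. A free molecule that briefly seems still cannot approach that intensity, and an operator array is expected to gather many repressors. The ordinary analysis is appropriate, with the untagged strain as the check on autofluorescence and noise.

1. Image both strains with the same illumination, exposure and growth conditions, without saturating the camera.

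2. Outline the cells and measure each spot's integrated intensity after subtracting the local background.

3. Set a threshold comfortably below the array foci and well above the brightness of a few molecules. A histogram of spot intensities lets you check that the counted foci stand clear of any faint specks.

4. Keep spots that pass the threshold and remain in place in at least three of the four frames. Apply this rule to the untagged cells as well, to confirm that their count is negligible.

5. Divide the number of cells with at least one accepted focus by the number examined. Record foci per cell, and express each position as a fraction of cell length.

6. Repeat with independent cultures, and report the mean and spread.

The resulting fraction can be read directly as the fraction of cells with a visible bound array. Two arrays lying closer together than the optical resolution will count as one focus, but no correction for free fluorophore is needed.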